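A hasty reader, seeing slow-growing cells cover more of a treated fly's developing wing, would announce a rescue. Yet coverage is higher in females, for reasons unknown, so a sample containing extra females can give the same result.

Likewise, brain labels seem to vanish from a growing minipig's skull opening when remodelling leaves them under bone. The cells may still be glowing, out of sight. Both observers have examined different subjects while believing that they were comparing like with like.

Exercise.

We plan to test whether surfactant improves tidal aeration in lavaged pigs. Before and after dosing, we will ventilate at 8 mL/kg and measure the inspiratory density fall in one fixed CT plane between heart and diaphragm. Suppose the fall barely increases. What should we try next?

Solution. The plane is the skull opening, and inspiration changes its tissue mixture as careless collection changes the sex ratio. Pig lung here can be about 3 HU/mm denser towards the hila, so caudal movement supplies denser tissue and makes each observed fall conservative. If dosing increases movement, a modest benefit could be hidden.

Because laboratories disagree about the gradient, measure it before and after dosing, using three adjacent slices during ventilation. Obtain caudal displacement from registered volumes each time, and calculate observed change − gradient × displacement. At 3 HU/mm, an observed −60 HU becomes −66 with 2 mm of movement, but −72 with 4 mm. Check these estimates against tracked tissue before judging the treatment.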